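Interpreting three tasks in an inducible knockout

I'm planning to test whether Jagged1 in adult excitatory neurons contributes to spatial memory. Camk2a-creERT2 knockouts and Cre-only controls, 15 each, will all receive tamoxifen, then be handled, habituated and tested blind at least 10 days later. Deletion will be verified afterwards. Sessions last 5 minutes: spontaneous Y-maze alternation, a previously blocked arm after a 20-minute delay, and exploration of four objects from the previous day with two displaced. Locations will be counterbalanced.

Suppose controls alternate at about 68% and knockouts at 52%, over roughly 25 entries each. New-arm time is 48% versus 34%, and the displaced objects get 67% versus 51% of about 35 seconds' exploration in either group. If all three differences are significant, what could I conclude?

I start with what these tasks assume. They were developed in healthy rodents that move freely, inspect their surroundings and prefer what is new. Memory is inferred from that preference, so I need to ask whether the knockouts still have those properties.

Could they be too anxious or immobile to show what they remember? That would require enough withdrawal to limit their sampling or choices. Yet both groups make roughly 25 entries and explore objects for about 35 seconds. The knockouts are participating just as much and distributing their effort differently, so poor movement or general anxiety is an unlikely explanation. Tamoxifen and Cre are shared by both groups.

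Could they remember but no longer care about novelty, or see the cues poorly? Their scores of 52%, 34% and 51% sit near the chance values of 50%, 33% and 50%, which either failure could produce. However, it would take a nearly complete loss of novelty preference or cue use, with exploration otherwise unchanged. I cannot exclude that in a forebrain deletion, but nothing independently points to it, and active avoidance of novelty should push scores below chance. A novel-object test and a visible-cue task would check these narrower alternatives.

With deletion verified, I would conclude that Jagged1 in adult Camk2a-expressing excitatory neurons contributes to spatial memory as these tasks measure it. The impairment covers spontaneous alternation, recognition of an arm after 20 minutes and object location after a day, and reduced exploration does not explain it. Because it appears even without an imposed delay, I would not claim a specific consolidation defect, since a failure to encode spatial information could account for all three. Nor would these results alone localise the effect to the hippocampus or show that nonspatial memory is spared.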